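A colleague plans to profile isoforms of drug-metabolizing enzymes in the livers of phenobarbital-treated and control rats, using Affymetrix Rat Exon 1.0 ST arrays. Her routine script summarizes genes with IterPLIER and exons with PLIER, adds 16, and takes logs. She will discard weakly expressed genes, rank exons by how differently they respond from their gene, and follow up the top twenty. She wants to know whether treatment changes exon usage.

The plan needs one check before any ranking. On human exon arrays with core probesets, this script makes splicing calls follow expression. Roughly 90% of significant exons in induced genes read as skipped, and roughly 95% in repressed genes read as included, even after dim genes are discarded. Rat arrays may or may not behave alike, but strongly induced enzymes make it important to find out.

She should compute each exon's log2 change minus its gene's log2 change, and correlate this index with the gene change. She should also count skipped and included calls for induced and repressed genes separately.

A coefficient approaching -0.4 or stronger, with lopsided counts that flip between the groups, means shelving the list. In that case she should summarize both levels with RMA, add no offset, and repeat the check. A coefficient within about 0.1 of zero, with fairly balanced counts, lets her keep her script.

My recommendation is to start with RMA, which removes the skew on human arrays, and to send twenty candidates for RT-PCR only from an analysis that passes.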